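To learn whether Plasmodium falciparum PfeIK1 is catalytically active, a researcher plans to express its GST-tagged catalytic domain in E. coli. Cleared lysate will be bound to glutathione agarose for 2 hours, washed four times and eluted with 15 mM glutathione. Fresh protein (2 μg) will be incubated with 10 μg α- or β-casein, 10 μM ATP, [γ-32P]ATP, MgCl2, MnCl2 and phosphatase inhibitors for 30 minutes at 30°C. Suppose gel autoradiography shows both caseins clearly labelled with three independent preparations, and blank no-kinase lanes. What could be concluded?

I want to know whether anything in the tube besides PfeIK1 could put labelled phosphate on casein. The casein comes from milk and could carry a trace of kinase, while ATP and the metal ions could produce adsorbed radioactivity. But those are all present in the no-kinase lanes, which are blank, so neither explanation holds.

Those lanes don't cover what comes off the glutathione agarose. One affinity step with four washes can leave E. coli proteins, particularly chaperones attached to a partly folded fusion, and independent preparations would reproduce the same contaminants. To change the answer, a contaminant making up a small part of 2 μg would have to label both caseins clearly in 30 minutes at 10 μM ATP. E. coli has a few serine/threonine and tyrosine kinases, but they are scarce and have no particular affinity for glutathione, while its histidine kinases are selective for their own partners. I consider this possible but unlikely.

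Going through the remaining ingredients, glutathione carried over from elution is a mild reductant and cannot transfer phosphate. Phosphatase inhibitors only preserve label already incorporated. Manganese can relax kinase specificity, and GST dimerises, which may help activate a kinase of the eIF2α family. Both could raise the activity above its native level, but neither could make a dead domain catalytic. The fusion should also run well above the caseins, so its autophosphorylation wouldn't be mistaken for their labelling.

I would conclude that the recombinant PfeIK1 catalytic domain is very likely an active protein kinase that phosphorylates α- and β-casein in vitro. A catalytic-site mutant purified identically would make the attribution firm, and I expect it to give little or no signal. The result would not identify the natural substrate or show how the full-length enzyme is regulated in the parasite.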